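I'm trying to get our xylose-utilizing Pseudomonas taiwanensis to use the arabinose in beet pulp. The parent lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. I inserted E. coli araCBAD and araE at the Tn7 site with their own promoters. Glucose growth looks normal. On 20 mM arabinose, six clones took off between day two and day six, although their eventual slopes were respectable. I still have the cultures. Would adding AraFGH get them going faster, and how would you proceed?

I would first build the cassette without araE. In this background, araE can impair arabinose growth even as a single copy under its native promoter, while araCBAD alone supports good growth. Existing uptake suffices, so AraFGH is unlikely to address the problem. Your scattered starts suggest that mutants took over, in which case those slopes do not describe your construct.

1. Confirm the parent's genotype and its growth on xylose, since this advice depends on that background.
2. Integrate only araC and araBAD into the unevolved parent. Keep their native divergent promoter region, and leave out both araE and its promoter.
3. Follow independent clones of both designs on arabinose and glucose for up to a week. Record lag separately from rate, which is the slope of ln(OD) against time. Glucose alone will not expose a defect that appears on arabinose.
4. Meanwhile, streak your late cultures and retest single colonies on arabinose. Adapted isolates should now start promptly and finish in roughly a day or two.
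5. Sequence prompt isolates from separate cultures, looking at the cassette first. Repeated stops or frameshifts in araE argue for dropping it. If you find missense changes in a gene, delete that gene to learn whether it is still required, because a necessary enzyme may just need its activity adjusted.
6. Rebuild the change in the unevolved parent. If it is loss of araE, step 2 has already supplied that strain. Accept the explanation when both lag and rate match the isolates, and then move the module into your beet pulp strains.

Excess AraE after induction is the likely cause, but that is unmeasured, and arabinose may be entering through either XylE or a native transporter. Other labs have had mixed results, so rely on your own side-by-side curves. If the minimal cassette fails, particularly at low sugar concentrations, try weak, graded transporter expression in separate variants. Treat both weak AraE and AraFGH as untested options.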